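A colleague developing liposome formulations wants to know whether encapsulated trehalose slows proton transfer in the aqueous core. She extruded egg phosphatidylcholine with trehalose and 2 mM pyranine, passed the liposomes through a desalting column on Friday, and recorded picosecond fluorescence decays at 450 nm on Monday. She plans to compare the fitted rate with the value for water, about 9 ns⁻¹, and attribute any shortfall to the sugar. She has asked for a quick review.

These decays sum the emission of all excited, protonated dye, whether it is free in the core, against the membrane or outside. Even without sugar, pyranine trapped in phosphatidylcholine vesicles can transfer its proton at about 5 ns⁻¹, roughly half the bulk rate, probably because it interacts with the abundant inner-leaflet lipid. Her comparison could therefore credit trehalose with an effect of encapsulation. Dye that escaped over the weekend would pull the result back toward bulk water.

She should prepare sugar-free liposomes with matched dye loading, buffer and pH, and gel-filter both preparations just before measuring. She should then fit each initial decay with the instrument response included, starting at 5 ns⁻¹ and letting the rate float between 2 and 12 ns⁻¹. Only the difference between preparations bears on trehalose.

That starting value has limited support and applies to POPC, so she should check the slowdown in her lipid against free dye. Any question about proton transfer at the membrane surface needs a lipid-tethered probe, because trapped dye can miss changes there.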